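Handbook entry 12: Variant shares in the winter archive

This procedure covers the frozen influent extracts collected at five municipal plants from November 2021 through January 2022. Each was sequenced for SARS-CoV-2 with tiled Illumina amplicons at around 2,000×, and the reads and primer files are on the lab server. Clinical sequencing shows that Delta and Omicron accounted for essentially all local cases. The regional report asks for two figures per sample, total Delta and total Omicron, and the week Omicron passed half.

A rushed analysis could misdate the crossover by counting primer bases as viral sequence or by trusting a sample with many failed amplicons. Routine trimming and coverage checks deal with both.

A different error arises when a report separates close relatives, such as a parent and child. Circulating genomes carry mutations beyond their barcode, so abundance can slip between neighbors regardless of depth. That calls for fitting haplotypes from a full tree, as WEPP does. This report needs only Delta and Omicron totals. Dozens of mutations separate them, and abundance exchanged between sublineages within either group leaves its total unchanged. Use standard Freyja.

1. Align the reads to the reference and trim with the matching primer file, because primer-derived bases can conceal real alleles.
2. Inspect the negative controls, because carryover could make Omicron appear to arrive early.
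3. Run `freyja variants` and review depth at the distinguishing sites. Omicron caused some amplicons to fail with older primer sets, so confirm that informative sites remain covered across the genome.
4. Run `freyja demix` with one barcode version containing both variants, and record that version. This keeps plants and weeks comparable.
5. Add the sublineages into the two totals, counting AY lineages as Delta and BA lineages as Omicron. Omitting aliases would undercount both.
6. Run `freyja boot` and form the same totals within each replicate. Their spread shows read-sampling uncertainty for the figures being reported.
7. Plot the totals by date and record the first week Omicron exceeds 50% at each plant. Give a range of weeks if the intervals leave the crossing unclear.
8. Compare the curves with clinical proportions, allowing about a week's lag, to catch mislabeled dates or swapped samples. Then submit the totals and crossover weeks.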